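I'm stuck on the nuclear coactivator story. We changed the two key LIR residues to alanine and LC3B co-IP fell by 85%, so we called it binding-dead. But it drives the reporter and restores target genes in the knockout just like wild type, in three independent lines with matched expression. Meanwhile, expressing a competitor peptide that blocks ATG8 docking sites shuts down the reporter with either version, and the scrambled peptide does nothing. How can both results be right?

Both can be right if the mutant still uses an ATG8 docking site, since your co-IP only shows reduced LC3B binding.

- Most likely, it retains binding to a GABARAP or another paralog, perhaps through flanking residues or a second LIR. Unless the motif is in a folded domain, also delete the core and C-terminal flank, initially −1 through +8 (aromatic residue as 0). Test wild type and both mutants against all six ATG8s with and without peptide, then mutate any remaining motif.
- The residual 15% may suffice. Titrate all three constructs down to see whether their activities separate.
- The peptide may block another protein's essential ATG8 interaction. Suspect this if a mutant that binds no ATG8 still works and remains peptide-sensitive.

Run the binding panel first, using nuclear extracts, then repeat the reporter and rescue. Deletions can damage other functions, so confirm normal abundance, localization and promoter recruitment. Also check an unrelated reporter and a peptide with mutated LIR anchors and no remaining ATG8 binding, since a scramble does not exclude general transcriptional suppression.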